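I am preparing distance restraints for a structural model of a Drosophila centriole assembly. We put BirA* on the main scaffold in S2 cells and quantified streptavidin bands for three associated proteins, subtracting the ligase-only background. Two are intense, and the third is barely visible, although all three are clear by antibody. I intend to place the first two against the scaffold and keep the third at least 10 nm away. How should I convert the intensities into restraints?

Leave out the restraint that pushes the third protein away, and do not convert these intensities into distances. Each band roughly reflects the product of local amount, proximity and readiness to accept biotin. That last factor can dominate, so your model could exile a protein that actually touches the scaffold.

First check whether any nearby ligase has labeled the third protein well. If you have no such evidence, make it the bait. Confirm centriolar localization, repeat the blot with your background control, and identify bands with antibodies.

If it strongly labels the scaffold, treat the pair as neighbors. If its own tagged and endogenous forms also stay faint, poor biotin acceptance probably explains your first result. Dictyostelium γ-tubulin behaves this way, although that qualitative example cannot predict your fly protein. If the new bait labels itself well, examine tag placement and abundance too. If neither direction gives convincing labeling, leave its position unconstrained by these data.

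Give pairs supported in either direction only a loose proximity restraint, allowing for the roughly 10 nm labeling range and the tag. None establishes direct binding.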